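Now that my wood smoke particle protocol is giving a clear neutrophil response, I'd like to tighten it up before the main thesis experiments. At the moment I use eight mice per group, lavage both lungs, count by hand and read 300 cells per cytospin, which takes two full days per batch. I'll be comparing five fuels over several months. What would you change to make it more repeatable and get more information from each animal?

I'd first guard against drift between batches. Keep eight mice per group, but spread every fuel across batches, each with vehicle and a reference dose from one frozen, aliquoted particle stock. Fix sonication, harvest time and lavage volume, randomise the order and analyse with batch as a block.

For more information, tie off the left lung for histology, lavage the right three times with 0.4 mL, then freeze it for RNA. Save the first wash's supernatant separately for protein, CXCL1 and IL-6. Pilot this once, since totals will fall.

Keep the 300-cell differentials, but read coded slides later to shorten harvests. Flow with counting beads, CD45, Ly6G, Siglec-F and CD11c is faster if you validate it against slides, as soot alters scatter and fluorescence. Test each fuel's particles for endotoxin too.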